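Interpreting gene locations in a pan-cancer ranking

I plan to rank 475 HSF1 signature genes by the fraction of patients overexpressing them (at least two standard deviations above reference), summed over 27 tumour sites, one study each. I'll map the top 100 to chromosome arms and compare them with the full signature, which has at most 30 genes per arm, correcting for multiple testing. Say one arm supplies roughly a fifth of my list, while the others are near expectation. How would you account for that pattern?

The natural explanation is recurrent copy-number gain of that arm, which raises the expression of many linked genes in the same patients. The likeliest candidate is 8q, which is gained in many cancers and carries both HSF1 and MYC. With at most 30 signature genes, an arm should supply no more than about six of your top 100 on average, so 20 is at least a threefold enrichment and will comfortably survive correction.

Stopping at 100 is arbitrary, and that would matter if the excess rested on a few genes just above the line. Here, though, at least two thirds of the arm's signature genes lie in the top 21% of the ranking. Even if extending the list to 150 added none, you would have 20 against at most about 9.5 expected. Shortening it would erase the excess only if most were improbably bunched just above rank 100.

The enrichment therefore holds at any reasonable cutoff, and increased gene dosage from a commonly gained arm is its most likely cause.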